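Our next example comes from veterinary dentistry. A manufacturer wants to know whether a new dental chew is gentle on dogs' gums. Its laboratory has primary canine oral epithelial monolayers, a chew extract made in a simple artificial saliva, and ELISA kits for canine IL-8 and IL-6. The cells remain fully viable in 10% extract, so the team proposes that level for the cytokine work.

Titrate chew-free saliva first, from 1 to 20%, measuring both cytokines. Survival does not show that a vehicle is inert. In human oral monolayers, protein-free saliva at 5–20% can multiply IL-8 up to roughly fifteen times in fully viable cells, whereas 3D tissue shows no dependable increase. Whether dogs match is uncertain, and the effect depends on recipe and cytokine too. So let blank-to-medium ratios decide your recipe, percentage and model together. Take the highest percentage within limits preset from control variation, and compare the chew with a blank at exactly that percentage.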